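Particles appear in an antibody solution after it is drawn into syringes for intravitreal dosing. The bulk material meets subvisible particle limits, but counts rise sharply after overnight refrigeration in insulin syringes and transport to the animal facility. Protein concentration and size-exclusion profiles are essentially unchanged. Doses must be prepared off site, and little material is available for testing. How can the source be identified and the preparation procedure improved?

Silicone oil shed from the insulin syringes is the likeliest source, released by storage and shaking. Protein particles formed at oil or air interfaces come next, then accidental freezing against cold packs. Unchanged concentration and size-exclusion results cannot exclude these, because particles contain very little protein.

To conserve antibody, test in this order:

- Fill syringes with formulation buffer, including surfactant, and compare fresh, refrigerated, and refrigerated plus transported sets in triplicate. Expel through the needle. Rising counts implicate the syringe.
- Repeat the worst condition with antibody in both insulin and silicone-free syringes. An excess over buffer suggests protein involvement.
- Use flow imaging, which needs a few hundred microlitres and distinguishes round oil droplets from irregular aggregates. Backgrounded membrane imaging needs less but largely misses oil.

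Ideally, ship sterile single-use vials and draw up just before dosing. Otherwise, use silicone-free, low-dead-space syringes filled the same day. Minimise air, avoid flicking, and ship cushioned at 2 to 8 °C with a logger, away from frozen packs. If protein particles persist, review the surfactant; 0.01 to 0.04% polysorbate 20 is typical.

Finish with a mock shipment, checking delivered dose and particles against USP &lt;789&gt;, including limits of 50 per mL at 10 µm or larger and 5 per mL at 25 µm or larger.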